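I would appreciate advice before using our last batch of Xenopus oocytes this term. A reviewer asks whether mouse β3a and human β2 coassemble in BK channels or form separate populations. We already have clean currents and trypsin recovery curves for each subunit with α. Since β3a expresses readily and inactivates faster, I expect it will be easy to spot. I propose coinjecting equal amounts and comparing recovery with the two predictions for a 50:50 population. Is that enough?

No. Despite β3a's speed and potency alone, that injection will behave almost like pure β2, leaving little to distinguish your predictions.

Spend the batch on single-β controls and β2:β3a ratios of 1:4, 1:8, 1:12 and 1:24, with β2 roughly equimolar to α and stocks prepared together. Replace your assumed 50% with p = sQ2/(sQ2 + Q3), where Q denotes injected amount and s is β2's advantage, probably around four or higher. For each assembly model, fit every mixture's recovery curve simultaneously, fixing the control digestion rates and freeing only s. Favor the model whose single s describes every ratio.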